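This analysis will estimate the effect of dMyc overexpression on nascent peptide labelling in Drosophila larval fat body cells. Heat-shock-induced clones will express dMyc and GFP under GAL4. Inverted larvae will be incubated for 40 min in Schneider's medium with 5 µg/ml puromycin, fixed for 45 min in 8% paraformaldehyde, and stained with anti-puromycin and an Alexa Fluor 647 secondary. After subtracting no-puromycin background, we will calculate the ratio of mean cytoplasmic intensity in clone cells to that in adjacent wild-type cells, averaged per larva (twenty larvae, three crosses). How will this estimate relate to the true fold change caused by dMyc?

Let's start with whether the label can run out, since that would squeeze the two cell types together. Puromycin at 5 µg/ml is roughly 10 µM, or 10 nmol per millilitre. Ten larvae contain very roughly tens of picomoles of ribosomes, so even ten rounds of labelling per ribosome would use only a few percent of a millilitre's supply. Fat body is a thin sheet, and a small molecule diffuses across tens of micrometres in seconds. Membrane entry is slower, but neighbours share the same bath for 40 minutes. Ribosomes also restart after releasing a labelled chain, so signal keeps accumulating and more active cells collect more.

Next, could making GFP raise labelling by itself? Suppose we generously give the transgene a few percent of the cell's translation. To mimic even a 1.5-fold increase, it would have to add 50%, roughly ten times as much. Its messages also mostly compete for existing ribosomes, whereas dMyc drives the production of new ones. GFP emission is well separated from Alexa Fluor 647, too. A GFP-only clone should therefore sit near a ratio of one, and we have little reason to blame the marker for a clear increase.

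Finally, dMyc enlarges cells, so we need to know what mean intensity measures. It tracks label per unit of cytoplasm. If a clone cell had twice the cytoplasmic volume and 1.5 times the intensity, its total labelling would be threefold higher. That matters only if we present our ratio as output per cell. Comparing neighbours at the same optical depth largely cancels fixation and antibody access.

We should therefore expect a ratio above one that reasonably approximates the true dMyc-induced fold change in cytoplasmic nascent peptide labelling. We can report it as planned, noting that the increase per whole cell will be larger.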